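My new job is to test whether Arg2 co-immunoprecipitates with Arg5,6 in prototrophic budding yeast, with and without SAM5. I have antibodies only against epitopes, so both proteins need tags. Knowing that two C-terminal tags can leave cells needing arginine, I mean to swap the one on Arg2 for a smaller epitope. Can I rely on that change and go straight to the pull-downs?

I'll separate what I can count on. Does the original pair cause auxotrophy? Yes, in at least one background. Does each tag alone allow normal plate growth there? Yes. Does the pair grow without arginine once SAM5 is gone? Yes, although Arg7 with Arg5,6 then fails instead.

Can I count on the smaller epitope? No. It's a sensible first attempt, but it hasn't been shown to fix anything. Testing it alone won't help either, since the original tags pass that test too.

So I need two independently made, verified isolates of the new combination in each genotype, with the corresponding untagged and both single-tagged strains. After washing, I'll set them to OD600 0.5 and put 3 μL of each tenfold dilution on minimal agar, with or without 1 mM arginine.

If either isolate trails the controls without arginine, I'll redesign, without treating that as evidence that the proteins have separated. I'll begin pull-downs in a genotype only once both its isolates grow like their controls.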